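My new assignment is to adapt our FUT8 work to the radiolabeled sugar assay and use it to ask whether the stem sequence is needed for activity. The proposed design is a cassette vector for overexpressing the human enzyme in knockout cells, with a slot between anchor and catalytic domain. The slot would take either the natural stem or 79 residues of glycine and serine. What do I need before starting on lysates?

I need more than one synthetic insert. Filling the slot residue for residue leaves FUT8 about half as active per amount of enzyme, and I'd wrongly credit the difference to sequence. Closing the slot almost completely leaves hardly any activity, but 44 flexible residues support all of it. Distance from the membrane might explain this, though that is untested.

I'll clone 44- and 79-residue inserts, transfect three times alongside wild type and empty vector, and divide incorporated counts by total enzyme, clipped forms included. My verdict on the sequence will rest on whichever insert performs best.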